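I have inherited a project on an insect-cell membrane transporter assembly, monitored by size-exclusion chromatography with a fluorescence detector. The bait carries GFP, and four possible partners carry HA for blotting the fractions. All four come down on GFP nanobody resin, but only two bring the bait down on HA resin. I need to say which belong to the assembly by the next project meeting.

My first question is which partners move with the intact assembly. I cannot eliminate two on the HA resin results, because capture of a real member sometimes works only one way round.

I will find a mild extraction giving a sharp fluorescent peak clear of the void, then blot across it. Identical fractions from untagged cells will reveal whether anti-HA recognizes something large on its own. Since the column separates sizes coarsely, I will confirm matches on a native gel. Repeated co-migration plus specific capture in either direction will be my standard, although a tightly bound client could meet it.

A handsome peak does not prove completeness, as detergent may have peeled off a component. If a partner is missing, I will rerun with progressively less detergent, keeping enough to hold the assembly in solution. Recloning, rejection and the label "associated" must all wait for that series.

Support for this reasoning comes from gels and is not uniform, so I will test my column conditions on a known component first.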